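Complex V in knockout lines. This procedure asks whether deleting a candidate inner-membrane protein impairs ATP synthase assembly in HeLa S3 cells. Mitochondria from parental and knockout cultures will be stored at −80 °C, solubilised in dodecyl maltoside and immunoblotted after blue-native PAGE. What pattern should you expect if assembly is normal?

Expect holoenzyme, possibly with a separate F1 band even in parental cells. Coomassie G-250 probably detaches some F1 from Fo, so the band alone cannot diagnose a defect.

1. Divide each extract showing F1 between blue-native and high-resolution clear-native PAGE. A shared extract keeps freezing and solubilisation identical.
2. For clear-native, omit Coomassie, use a cathode buffer with mixed anionic and neutral detergents, and add one-tenth volume each of 50% glycerol and 0.1% Ponceau S to the sample. Copy everything, since the dye may not be the difference that matters.
3. Load the same amount, 5–10 µg, on 3–12% gradient gels with 3% stacking gels, so that the lanes are comparable.
4. Probe for ATP5A, because Fo antibodies miss free F1.
5. Calculate F1/(F1 + holoenzyme) for each lane, since overall signal varies between blots. Matching shares implicate the sample or its freezing and extraction.
6. A smaller clear-native share points to a blue-native artefact. In that case, try clear-native first for comparing knockout with parent.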